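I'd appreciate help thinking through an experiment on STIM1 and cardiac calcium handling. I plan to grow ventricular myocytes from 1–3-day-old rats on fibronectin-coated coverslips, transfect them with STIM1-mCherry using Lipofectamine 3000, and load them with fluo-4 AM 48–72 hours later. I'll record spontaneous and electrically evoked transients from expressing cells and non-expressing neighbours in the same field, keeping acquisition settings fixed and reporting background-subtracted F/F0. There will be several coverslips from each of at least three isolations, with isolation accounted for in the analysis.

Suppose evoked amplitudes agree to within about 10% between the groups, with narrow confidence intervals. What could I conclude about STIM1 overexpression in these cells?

I'll follow the calcium first. A stimulus opens L-type channels, the sarcoplasmic reticulum adds its release, and a little of that calcium binds fluo-4 before being pumped back or extruded. Could it escape into neighbours and erase a difference? Neonatal myocytes form gap junctions, but buffered calcium diffuses only a few micrometres during the upstroke, so each cell's peak mostly reflects its own channels and stores. Voltage spreads much more readily. Touching cells will therefore share their spontaneous rhythm and partly their action potential shape, but a substantial change in release should still show in evoked amplitude.

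Next the calcium becomes light, and the light becomes a ratio. Dividing by F0 largely removes differences in dye loading and cell thickness, and ordinary filters separate mCherry well from fluo-4. What gets left behind is absolute resting calcium. If STIM1 raised both baseline and peak, F/F0 could stay unchanged, but they would need to rise nearly in proportion. That limits what I can say about concentrations without making a hidden effect the likeliest reading.

Could transfection or the fluorescent protein interfere? There is no virus here, and both groups encounter the same Lipofectamine, medium and stimulation. Only one group expresses the fusion, but to manufacture this agreement, mCherry would need an appreciable effect almost exactly opposite to that of STIM1. I think that is unlikely. Some apparently negative neighbours may express a little, though the clearly red cells should still have far more.

I would conclude that STIM1-mCherry overexpression, at these levels and after 48–72 hours, has little or no effect on evoked F/F0 amplitude in these neonatal myocytes, within the roughly 10% bounds and pacing conditions tested. I wouldn't extend that to resting calcium, store-operated entry or spontaneous frequency, the last of which needs uncoupled cells or separate cultures.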